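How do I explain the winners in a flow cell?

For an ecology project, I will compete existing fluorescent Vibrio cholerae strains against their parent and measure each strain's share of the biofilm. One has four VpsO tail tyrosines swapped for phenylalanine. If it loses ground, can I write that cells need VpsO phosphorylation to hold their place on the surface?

No. In at least one strain, that mutant and catalytically dead VpsO go opposite ways in flow-cell competition. They also diverge in polysaccharide output, which the substitutions lower and the dead kinase raises. Overall, phosphorylation inhibits production, so calling your mutant "unphosphorylated" would reverse the explanation.

Compare the parent with strains that keep their tyrosines: the dead kinase, a phosphatase mutant and the two combined. Assay their polysaccharide directly, since competition can mask a decrease. Build your explanation on that set, and attribute any loss by the tail mutant to its substitutions.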